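A microbiologist would naturally assume that a yeast lawn ignores a toxin-producing neighbour if it shows no clearing, no death staining and no fall in colony counts. Yet the lawn may later form a raised halo of elongated cells. All three readouts measure inhibition or death, so all overlook a change of shape.

Similarly, two different stains can show nothing in a blood culture that later grows yeast. Sparse or clumped cells may simply be missing from the drop examined, in which case changing the dye would help little. In both cases, tests that appear to corroborate each other have one blind spot.

**Worked case**

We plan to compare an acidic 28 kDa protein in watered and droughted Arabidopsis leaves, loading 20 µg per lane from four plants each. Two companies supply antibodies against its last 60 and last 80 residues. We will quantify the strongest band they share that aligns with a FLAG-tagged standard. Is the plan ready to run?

These antibodies resemble the paired stains, in that one fault could defeat both. Their common sequence may lead them to the same off-target. Unlike the microbiologists, however, we risk a false identification as well as a miss, so looking harder will not suffice. Tags can retard proteins disproportionately, and the standard may therefore endorse an impostor above a faint, genuine band. A drought response would be credited to the wrong protein.

Whether this happens in these leaves must be checked before the comparison begins.

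Keep every plausible band under consideration. Obtain an N-terminal antibody, and express the protein without its tag to establish its position. Blot equal amounts of wild type and a mutant verified to lack the transcript, using all three antibodies. Judge each band separately, and quantify the one that disappears with all three and migrates with the untagged protein.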